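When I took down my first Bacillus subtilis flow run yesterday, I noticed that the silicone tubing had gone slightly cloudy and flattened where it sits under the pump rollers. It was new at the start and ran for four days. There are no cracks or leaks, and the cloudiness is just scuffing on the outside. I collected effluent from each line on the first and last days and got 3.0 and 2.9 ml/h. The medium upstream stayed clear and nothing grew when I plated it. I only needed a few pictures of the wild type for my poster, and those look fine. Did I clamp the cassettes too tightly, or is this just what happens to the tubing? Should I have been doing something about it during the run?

That's just what happens to silicone tubing after four days under the rollers. A change from 3.0 to 2.9 ml/h is only about 3%, and with no cracks or leaks, nothing suggests you overtightened the cassettes. You didn't need to do anything during the run, and your pictures are fine to use.

Next time, fit fresh tubing in the pump section and, if the cassettes are adjustable, tighten them only slightly beyond the point where flow becomes steady. Release them whenever the rig is out of use so the tubing doesn't stay squashed. For runs longer than a week or so, keep checking the effluent and replace the pump section or move an unworn length under the rollers if flow drops by about 10%.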